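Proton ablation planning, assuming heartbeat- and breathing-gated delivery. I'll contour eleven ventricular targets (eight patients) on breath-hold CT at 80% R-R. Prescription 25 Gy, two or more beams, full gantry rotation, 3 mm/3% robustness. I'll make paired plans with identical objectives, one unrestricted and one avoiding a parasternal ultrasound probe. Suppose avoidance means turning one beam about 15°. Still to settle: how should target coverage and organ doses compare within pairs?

I expect essentially equal target coverage and similar organ doses within each pair. Both plans are optimised to the same objectives, and a full gantry offers many nearly equivalent directions.

Could 15° spoil that? The turned beam would have to cross much more lung or bone, or end against the oesophagus, stomach or a coronary artery, with no way to compensate. At roughly 5 to 10 cm depth, the turn moves the entry point about 1 to 3 cm, while the paths still converge on the target. Robust reoptimisation accounts for the new tissue, and the other beams can take more weight. Contours, gating assumptions and uncertainty settings are shared, so they favour neither plan.

The expectation stands. Coverage should agree within roughly a percentage point or two, with mean heart dose barely changed. Low and intermediate doses will shift with the entrance path, raising some nearby structures and lowering others. I'll tabulate paired D95, worst-case coverage and organ doses for all eleven targets, expecting no meaningful overall cost from avoiding the probe.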